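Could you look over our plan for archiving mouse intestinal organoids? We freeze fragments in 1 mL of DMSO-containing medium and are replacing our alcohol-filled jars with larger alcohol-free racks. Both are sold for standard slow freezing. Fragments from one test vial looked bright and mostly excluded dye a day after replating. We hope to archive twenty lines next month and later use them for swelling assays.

Hold back the twenty lines until you have a cooling curve from the new rack. Passive devices with identical specifications may cool over times that differ by a factor of about three. Bright fragments on day one offer limited reassurance, because freezing injury can surface later as failed growth, poor function or death.

1. Seat a probe rated for −80 °C in 1 mL of your medium, fill the rack as you will for archiving, and close it tightly around the lead.
2. Run the complete routine about four times, including any prechilling, with readings every minute.
3. Time the descent from −10 to −40 °C. About 30 minutes corresponds to 1 °C/min. If it is much shorter, insulate further and retest.
4. Standardize the load, initial temperature and freezer location.
5. Freeze one replaceable line, then compare death, growth and swelling with unfrozen fragments at 24 and 96 hours.

Those assessment times are borrowed from stem cells in hydrogels and may not suit organoids, so follow yours through a passage as well.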